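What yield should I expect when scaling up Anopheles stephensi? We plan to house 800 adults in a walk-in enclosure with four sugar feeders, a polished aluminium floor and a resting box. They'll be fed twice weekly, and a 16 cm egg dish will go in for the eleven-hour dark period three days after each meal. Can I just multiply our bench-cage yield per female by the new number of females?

Best answer: That multiplication assumes that the collector is as easy to locate after scaling up, although it will now be a speck on a gleaming expanse. A searching animal responds to cues, and if something much larger than your collector supplies those cues too, production can hold steady while recovery falls.

Your aluminium could compete with the dish in this way. If so, you will collect less than you calculate, and may waste weeks adjusting blood meals or mating conditions. I can't give you a correction factor, and for stephensi I can only suspect the problem.

The practical experience comes from Anopheles gambiae. In large, completely dark cages it often lays on reflective floors, probably because they look like water. A dim light directed at the dish through the night is the remedy there, so don't assume that darkness is the safe choice.

To find out whether your species needs it, put the dish by the resting box before dusk and alternate nights with and without a cool lamp, just bright enough to single out the paper. Clean and mark some floor patches beforehand, count their eggs each morning, and scale to the full floor area. If the lamp helps, the dish should hold a larger share of all eggs on lit nights. In that case, keep it and forecast from those collections.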